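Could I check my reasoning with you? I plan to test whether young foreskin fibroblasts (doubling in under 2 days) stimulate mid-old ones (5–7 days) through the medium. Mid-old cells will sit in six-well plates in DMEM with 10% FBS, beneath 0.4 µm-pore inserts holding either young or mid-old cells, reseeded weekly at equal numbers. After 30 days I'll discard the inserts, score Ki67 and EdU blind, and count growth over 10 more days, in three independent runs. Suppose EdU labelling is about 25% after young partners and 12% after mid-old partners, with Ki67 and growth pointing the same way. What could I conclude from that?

You could conclude that sharing medium with young fibroblasts leaves mid-old cells more proliferative than sharing it with other mid-old cells, and that this needs no direct contact. Provided the three runs agree, that is a roughly twofold difference in the fraction making DNA.

My first thought is whether young cells could get into the lower well, because with that growth advantage even a few could build a sizeable population in 30 days. But they would have to cross 0.4 µm pores. A fibroblast nucleus is roughly 10 µm across, and although it deforms, it needs an opening of a few micrometres to squeeze through. That is why migration assays typically use 8 µm pores, twenty times the width of yours. Proteins and small vesicles can cross your membrane, but whole cells cannot, and the partners leave with the inserts before you score anything. The labelled cells are therefore your mid-old population.

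The comparison is also the right one. Both groups have an insert, the same serum and the same weekly handling, and reseeding at equal numbers keeps resetting the partner populations. What differs is which cells are conditioning the medium.

Then I look at how the readouts fit together. EdU going from 12% to 25% says that more cells are entering S phase, Ki67 says that more are in cycle, and the counts show that this actually produces more cells. Blind scoring keeps your expectations out of the first two. Since the growth difference is measured over the ten days after the inserts are gone, the effect also outlasts the partners' presence, at least in the short term.

So your reasoning holds, and the result would support stimulation through the medium.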